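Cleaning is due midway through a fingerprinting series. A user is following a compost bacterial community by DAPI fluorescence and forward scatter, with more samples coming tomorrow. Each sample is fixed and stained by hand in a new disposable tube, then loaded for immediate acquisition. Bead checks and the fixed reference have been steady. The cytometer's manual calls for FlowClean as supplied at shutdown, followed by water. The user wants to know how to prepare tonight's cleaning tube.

A hasty decision to dilute the cleaner would weaken the maintenance wash to prevent a problem that this workflow does not have.

That problem arises in automated samplers that fix and stain cells in a shared syringe and chambers, with cleaner and just two water rinses between samples. There, neat or 10% FlowClean can distort DAPI fingerprints, probably because the next sample incubates with leftover protease and detergent. Such samplers call for 1% cleaner in ultrapure water, with roughly 1–4% cell carryover still expected.

Here, fixation and staining happen in new disposable tubes. The cells never incubate in a vessel that has held cleaner, and tonight's job is routine maintenance of the cytometer. Use the FlowClean as supplied.

1. Finish acquisition, save the files and remove the last sample. Keep tomorrow's staining tubes and reagents away from the cleaning supplies.
2. Check the sheath supply and waste level, so that the cycle can finish without interruption.
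3. Pour the volume of undiluted FlowClean specified in the manual into a labelled tube.
4. Load the tube and run the cleaning program for the full prescribed time, which lets the cleaner act on deposits in the probe and flow cell.
5. Run the prescribed water rinse from a fresh tube, without shortening it.
6. Complete the shutdown and enter it in the instrument log.
7. Tomorrow, perform the normal startup, then run the beads, a water blank and the fixed reference. If they fall within their usual limits, measure the samples and interpret the fingerprints as usual. If they do not, follow the manual's fault checks first.

Revisit the choice of wash if sample preparation later moves into a shared automated chamber. Even then, dilution would apply to the wash between samples, and the cytometer would still need its normal maintenance cleaning.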